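When electrodes will not seal onto the engineered human cells called BeHAPe, it is easy to blame the electrodes. Often the obstacle is a bulging membrane, provoked by resuspending and pipetting the cells in fresh medium. Their unusual delicacy probably comes from an off-target mutation.

Likewise, primary blood vessel cells that barely express an added gene may seem inherently poor at making its protein. More probably, they sense the incoming DNA as an intruder and suppress it. Temporarily inhibiting enzymes in that alarm pathway improves expression.

The mechanisms differ, but both disappointments appear to arise from the cells' reaction to the procedure.

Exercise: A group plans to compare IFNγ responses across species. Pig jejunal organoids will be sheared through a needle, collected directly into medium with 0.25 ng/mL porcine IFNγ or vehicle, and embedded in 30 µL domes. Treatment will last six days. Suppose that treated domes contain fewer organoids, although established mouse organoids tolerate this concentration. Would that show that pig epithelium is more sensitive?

Solution: Exposure begins while the cells are still coping with their preparation, and performance measured then tends to fall short of normal. The needle stands where the pipetting and DNA delivery stood, and the low count where the failed seal and weak expression stood. An effect of injury could therefore be published as a species difference.

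Indeed, mouse small-intestinal fragments also establish poorly if given 0.25 ng/mL within five minutes of disruption, although they tolerate it after 90 minutes. Whether pig fragments do the same needs testing, so the conclusion is premature. Unlike the transfection case, this one offers no identified pathway to block, and the practical measure is recovery time.

Seed each species from its own pooled suspension. Begin IFNγ or vehicle immediately, or after 90 minutes or 24 hours in cytokine-free medium. Refresh at two days and stop at four, because five days can reduce stem cells in mouse cultures. On day 6, measure area and the fraction of fragments established. A deficit that vanishes with delay would indicate injury-dependent toxicity. If it persists, test longer recovery and lower doses before comparing species.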